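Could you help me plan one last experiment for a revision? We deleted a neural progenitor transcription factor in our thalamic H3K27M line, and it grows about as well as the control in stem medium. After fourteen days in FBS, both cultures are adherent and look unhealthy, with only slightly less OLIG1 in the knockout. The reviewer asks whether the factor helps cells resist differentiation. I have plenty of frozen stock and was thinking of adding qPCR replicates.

Small differences at two weeks come about because serum drives the bulk of both cultures into an attached state, in which even controls can shut the factor down. More replicates would only measure that shared response more precisely. What may separate your genotypes is whether spheres grow back after the die-off.

Thaw stock that has never met serum. Plate one million dissociated cells per uncoated T25 in DMEM/F-12 plus 10% FBS, omitting B27 and growth factors, and run stem-medium flasks alongside.

Above all, keep going for four to five weeks or longer, however bad the flasks look. Feeding is not optimized, but try replacing half the medium twice a week, returning anything that floats. Do not split them. Then count floating spheres in ten random fields per flask, in three independent repeats.

Save your qPCR and target blot for week 10, with spheres and monolayer in different tubes, as pooling can bury the effect.

Not every line rebounds. If your controls remain sphere-free for a few months, this test cannot answer the reviewer.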